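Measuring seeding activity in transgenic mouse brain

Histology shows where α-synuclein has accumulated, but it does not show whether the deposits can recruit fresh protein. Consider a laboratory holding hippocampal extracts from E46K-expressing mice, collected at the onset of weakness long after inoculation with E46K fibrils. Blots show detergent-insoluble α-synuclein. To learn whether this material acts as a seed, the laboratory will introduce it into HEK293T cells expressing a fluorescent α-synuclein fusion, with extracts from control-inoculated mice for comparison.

The appropriate fusion is full-length α-synuclein–YFP bearing two substitutions, the matching E46K and the aggregation-promoting A53T. Sequence identity alone does not guarantee detection, and an E46K-only fusion may show nothing despite a heavy aggregate burden. One possible reason is that slow strains persist in neurons but are thinned out in cultures that double daily.

Because this choice has had little testing, verify it on blot-positive brain, running the single mutant alongside. On day four, a suitable reporter gives aggregate fluorescence per cell clearly above its own baseline with control extract.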